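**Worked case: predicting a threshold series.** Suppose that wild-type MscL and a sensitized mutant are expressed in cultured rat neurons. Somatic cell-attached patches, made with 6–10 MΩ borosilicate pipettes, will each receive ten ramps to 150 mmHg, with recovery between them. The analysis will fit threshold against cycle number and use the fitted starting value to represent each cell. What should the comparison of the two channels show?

Extrapolating to the start presumes that the earliest state is the true one and that later change is deterioration. When a stimulus acts through a resistant structure, the reverse can hold. Repetition may reduce the resistance and uncover the behaviour of the element being studied.

Here suction acts on a membrane whose cytoskeleton probably limits stretching at first. Both channels should therefore start with high thresholds, and the mutant's should fall much further as cycling proceeds. The fit removes precisely that fall. Expect it to understate the difference, perhaps enough to make the mutant seem ordinary.

The change should be treated as a switch between response classes rather than as drift. Early, partial responses are clusters of small events, with thresholds that differ little between variants. The mutation's effect appears in later, full responses, recognised by greater amplitude, less noise and abrupt closure on release. A sensitive variant's threshold can nearly halve, although that estimate rests on one mutant.

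Keep the ten ramps, but replace the extrapolation. Discard sweeps that do not return to baseline, and classify the rest blind to variant and pressure. Read each threshold at the first evoked current, and average by class within each patch. Compare the channels on full responses, and report alongside them the partial thresholds, the cycles needed to convert and the fraction of patches that never do.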